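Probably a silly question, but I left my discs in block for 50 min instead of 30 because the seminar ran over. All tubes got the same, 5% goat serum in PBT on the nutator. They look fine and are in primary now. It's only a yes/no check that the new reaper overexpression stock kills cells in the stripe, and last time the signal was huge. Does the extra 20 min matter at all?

No, the extra 20 minutes doesn't matter. Blocking in 5% goat serum for anywhere from 30 minutes to a couple of hours is routine, and it won't mask a strong signal in fixed discs. Carry on with your usual primary incubation, washes and secondary, with no adjustment.

When you image them, a clear band of dying cells matching the driver's stripe is your yes. If that's missing, check the cross and genotype first, because the longer block won't be the reason.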